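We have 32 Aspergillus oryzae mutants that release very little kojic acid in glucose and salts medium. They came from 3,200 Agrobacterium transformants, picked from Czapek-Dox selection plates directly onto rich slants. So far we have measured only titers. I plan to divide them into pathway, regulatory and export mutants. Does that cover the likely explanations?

Add auxotrophs and other poor growers. Deficient mutants can survive Czapek-Dox selection, perhaps fed by bacteria and untransformed hyphae, though that mechanism is unconfirmed. Nearly all would score as low producers, so your 1% hit rate could concentrate them a hundredfold.

Obtain bacteria-free, single-spore isolates on rich agar. Spot equal numbers of washed spores separately on rich, antibiotic-free Czapek-Dox and screening media, and compare with the parent after a week. Where only rich medium supports good growth, test whether amino acids, vitamins or nucleobases restore both biomass and titer.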